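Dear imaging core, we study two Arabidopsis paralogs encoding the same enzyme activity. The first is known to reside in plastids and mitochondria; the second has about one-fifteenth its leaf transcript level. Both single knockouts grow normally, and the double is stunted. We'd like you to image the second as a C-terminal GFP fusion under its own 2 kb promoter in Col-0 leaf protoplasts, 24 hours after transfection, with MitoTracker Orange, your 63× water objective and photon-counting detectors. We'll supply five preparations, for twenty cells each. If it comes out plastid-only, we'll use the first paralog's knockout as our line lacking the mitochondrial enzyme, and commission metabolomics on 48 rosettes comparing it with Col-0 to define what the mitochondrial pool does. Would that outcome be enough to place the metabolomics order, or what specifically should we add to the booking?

A plastid-only image would show where GFP is concentrated enough to exceed background. Chlorophyll fluorescence could mimic a plastid signal, but spectral separation handles that routinely. A C-terminal tag leaves N-terminal targeting sequences free, and one hundred cells is ample for a consistent pattern. The harder problem is what could stay invisible. The second paralog is weakly expressed, and a small mitochondrial share could sit below background beside bright chloroplasts, even with photon counting, while still supplying useful activity. More cells would not exclude that, and a stronger promoter could alter targeting.

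The genetics cannot close the gap. Normal single knockouts and a stunted double fit redundancy in plastids alone, but fit equally well if the second paralog also covers mitochondria. In that case, an unchanged metabolome could be misread as showing that the mitochondrial pool does little.

Even true plastid-only targeting would leave a problem. Rosette metabolites respond to enzyme loss in either compartment, and the knockout removes the first paralog from plastids as well. Its roughly fifteenfold higher transcript level suggests that it could supply most of the plastid activity, and normal growth does not establish normal metabolism. Differences from Col-0 therefore could not be assigned to mitochondria.

That outcome would not be enough to place the order, and this judgement is firm, although a hidden mitochondrial pool is only a risk. Keep the imaging booking as it is, and put the extra effort elsewhere. Assay the enzyme in purified leaf mitochondria from Col-0 and the first knockout, with a plastid marker to account for contamination and the double mutant as background. If the activity is gone, complement the knockout with a verified plastid-only version of the first paralog at near-native levels, and include that line among the 48 rosettes. Its comparison with Col-0 is the one that isolates the mitochondrial pool.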